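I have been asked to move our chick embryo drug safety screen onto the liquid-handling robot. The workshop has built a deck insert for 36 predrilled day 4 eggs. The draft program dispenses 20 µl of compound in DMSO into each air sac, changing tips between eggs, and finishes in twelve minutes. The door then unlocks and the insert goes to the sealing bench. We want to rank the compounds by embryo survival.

What catches my eye is that the first egg stands dosed and blunt end up for twelve minutes before anyone can reach it. With hand injection, even a few minutes in that position reportedly increases mortality. The proposed explanation is that the embryo floats directly below the pool of DMSO, and a robot leaves that geometry unchanged. Early deck positions could make innocent drugs look toxic. Shuffling positions would spread the risk without removing it.

I need a cycle built around one egg. The robot will dispense, park and release the door, and I will seal the egg and set it on its side immediately. Only then will I load another. If access takes more than seconds, I will let the robot prepare solutions and do the dosing manually. Either way, I need wax and a sideways cradle within reach, treatments interleaved, and incubator racks that keep the eggs horizontal.

I know of no controlled measurement of this penalty, so I will validate the cycle with vehicle and uninjected eggs. If vehicle deaths are excessive, I will check the delay and whether the tip pierces the membrane before lowering the volume.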